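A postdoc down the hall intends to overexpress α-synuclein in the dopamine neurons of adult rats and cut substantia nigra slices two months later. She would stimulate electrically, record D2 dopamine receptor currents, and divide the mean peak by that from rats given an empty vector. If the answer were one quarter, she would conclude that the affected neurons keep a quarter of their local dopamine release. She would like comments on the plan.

A quick "one quarter" could credit dopamine neurons with current they don't supply. In nigral slices from mice lacking Munc13 release proteins in dopamine neurons, about half the small evoked current disappears reversibly under the α2 adrenergic agonist UK14,304, while controls lose about a sixth. Those proportions can't be assumed for rats, but anything similar would be invisible in her ratio.

She should test several cells from each group, averaging three peaks at baseline, three after eight minutes of 1 µM UK14,304, and three after eight minutes of 1 µM idazoxan, which blocks α2 receptors. An unchanged current lets her keep her ratio. A lasting decline suggests rundown and needs a vehicle control. A reversible decline should be reported as α2-sensitive, with both baseline and drug-resistant amplitudes.

"Do we actually know what's behind that in the mice?" she asks.

Not for certain. The leading idea is that the electrode fires norepinephrine axons and the drug silences them, though it could be inhibiting already weak dopamine release. The measurement is useful either way, so she should add it to both groups.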